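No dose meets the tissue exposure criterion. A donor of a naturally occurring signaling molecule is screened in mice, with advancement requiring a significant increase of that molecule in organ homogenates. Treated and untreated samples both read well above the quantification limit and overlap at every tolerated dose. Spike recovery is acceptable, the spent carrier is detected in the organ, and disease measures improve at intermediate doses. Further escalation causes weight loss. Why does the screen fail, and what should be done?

Most likely the criterion is at fault. The tissue already makes this molecule, so a small or brief, yet active, increment disappears into the natural background. Good recovery and readings above the quantification limit show that the assay measures the total, but it can't distinguish donated from endogenous molecule. The spent carrier and disease improvement support delivery without proving it.

Two other explanations deserve a check:

- Sampling may miss the peak, or the molecule may be lost during harvest, which spiking a homogenate wouldn't reveal. Try a short time course starting within minutes, with rapid freezing and a positive control given the molecule directly.
- The carrier may produce the benefit itself, or arrive after releasing its payload elsewhere. Compare the donor with equimolar spent carrier, and measure intact donor in the organ.

Stop escalating, and run the carrier comparison first at the intermediate doses, since it settles the most. If only the donor works, advance the lowest dose with near-maximal benefit. Replace the criterion with reproducible efficacy and tolerability, supported by carrier levels and a downstream marker of target engagement, and document the change before the confirmatory run. If the carrier works equally well, the benefit can't be credited to the molecule.

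Should direct proof of delivery be required, use an isotopically labeled donor and mass spectrometry to separate its payload from the background.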